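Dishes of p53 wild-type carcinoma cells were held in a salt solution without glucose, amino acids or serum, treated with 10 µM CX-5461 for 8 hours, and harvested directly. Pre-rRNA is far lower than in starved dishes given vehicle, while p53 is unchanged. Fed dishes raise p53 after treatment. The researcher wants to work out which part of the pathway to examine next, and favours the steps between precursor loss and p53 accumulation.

Let R be precursor abundance, s its synthesis rate and k its removal rate constant. Then dR/dt = s − kR, which settles at R = s/k. Starvation changes both terms, so the drug's effect must be isolated within the starved condition:

F = R(starved, drug) / R(starved, vehicle).

When F is well below one, less new rRNA is available to bind uL5 and uL18. A p53 rise then requires those proteins to be available, MDM2 to be inhibited, and p53 itself to be translated. Flat p53 therefore has two readings. With F near one, the trigger may be missing. With small F, a later requirement is probably unmet.

The first case arises in glutamine-deprived cells given 1 µM, and it calls for finding an effective dose. Here pre-rRNA has already dropped sharply against the matched vehicle. The dose worked, and the researcher's downstream reading is sound.

She should keep this concentration and examine translation, the likely limitation in total starvation, for example by puromycin incorporation. Labelling should take place in the salt solution, since restoring glutamine before harvest can induce p53.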